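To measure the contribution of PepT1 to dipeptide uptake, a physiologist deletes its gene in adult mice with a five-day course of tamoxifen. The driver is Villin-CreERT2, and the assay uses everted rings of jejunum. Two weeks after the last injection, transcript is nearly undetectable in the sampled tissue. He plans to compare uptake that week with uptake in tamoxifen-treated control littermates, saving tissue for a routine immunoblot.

1. When does early testing underestimate a transporter knockout? It does so when long-lived cells retain stable protein after the mRNA has gone. In kidney cortex, adequate loss can take around five weeks.

2. Does that concern apply here? It does not, because jejunal epithelium renews within days. The cells that carried the original PepT1 have been shed and replaced from recombined stem cells.

3. How should he proceed? He should measure uptake that week, compare genotypes and run his routine blot as planned. There is no reason to add weeks of waiting.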